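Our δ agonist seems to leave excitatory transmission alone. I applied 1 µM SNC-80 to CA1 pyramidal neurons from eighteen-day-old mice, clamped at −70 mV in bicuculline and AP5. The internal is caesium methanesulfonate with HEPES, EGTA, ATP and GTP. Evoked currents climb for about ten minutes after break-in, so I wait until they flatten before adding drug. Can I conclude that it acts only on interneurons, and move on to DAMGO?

That early climb suggests polyamine washout, which unblocks calcium-permeable AMPA receptors even at −70 mV. SNC-80 apparently relieves this block too, so your null cannot exclude direct enhancement.

Repeat with 100 µM pipette spermine, keeping both antagonists. Confirm that amplitudes at 10–15 minutes match the first 30 seconds, then apply SNC-80 for 10–20 minutes. Results vary between laboratories, so interleave unsupplemented cells to check that spermine matters in yours.

For DAMGO, add field recordings with and without bicuculline, because direct µ enhancement remains contested even where native polyamines are preserved.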